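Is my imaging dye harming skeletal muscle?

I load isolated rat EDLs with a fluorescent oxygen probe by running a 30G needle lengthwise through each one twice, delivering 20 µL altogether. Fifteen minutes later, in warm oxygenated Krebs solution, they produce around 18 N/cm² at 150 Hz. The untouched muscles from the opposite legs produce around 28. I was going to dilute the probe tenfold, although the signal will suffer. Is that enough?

Calling this toxicity would charge the dye for damage that the needle probably did. Two such passes, even without fluid, can take about 30% off an EDL's maximal force. For your muscles, 0.7 × 28 predicts roughly 20 N/cm² with vehicle, and tolerated solutions can come in somewhat lower. A value of 18 does not establish harm.

The needle's small cross-section is misleading. One untested explanation is that a long track cuts across many short, oblique fibers and disables each of them.

Before diluting, run four groups with equal handling times, keeping the tracks identical wherever you use the needle. Compare needle-only with untouched muscles for the puncture cost, vehicle with needle-only for the fluid cost, and dye with vehicle for toxicity. Stay at 150 Hz, since twitches may miss the injury. These controls also check the 30% figure, which comes from sparse evidence.

If dye matches vehicle, keep your concentration. To preserve more force, try one pass or shorter passes first, because 20 µL of saline has no detectable cost.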